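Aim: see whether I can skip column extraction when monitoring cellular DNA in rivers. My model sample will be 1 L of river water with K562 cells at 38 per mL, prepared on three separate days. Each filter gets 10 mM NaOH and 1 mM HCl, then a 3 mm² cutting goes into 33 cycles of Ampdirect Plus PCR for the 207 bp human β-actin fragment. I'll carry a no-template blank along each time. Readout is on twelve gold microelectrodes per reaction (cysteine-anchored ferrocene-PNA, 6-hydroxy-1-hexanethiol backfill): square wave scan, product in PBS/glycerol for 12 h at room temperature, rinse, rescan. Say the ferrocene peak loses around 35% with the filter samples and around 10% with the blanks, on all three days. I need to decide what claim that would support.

Let's count the template first. We filter 38,000 cells, and assuming roughly 1,000 mm² of filter, a cutting carries about 100. Even with substantial losses, that is enough for 33 cycles in an inhibitor-tolerant mix.

Could fouling or drift mimic hybridization? The blanks' 10% loss covers the overnight soak and PCR reagents, though not river material. But each cutting represents only about 3 mL of river water, is treated before PCR, and the electrodes are rinsed before reading. An extra 25 points on all three days is more plausibly amplicon binding to the PNA. A 207 bp band on a gel would back that up.

Could the river itself supply human DNA? It could, especially near sewage outfalls, and a no-template blank wouldn't reveal it. That would still be DNA detected without extraction, so it doesn't undo our aim, but we need an unspiked river filter before crediting the whole signal to K562.

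We can claim proof of feasibility: river water spiked with 38 cells per mL gave a reproducible response above no-template blanks in three independent preparations, without column extraction. We haven't established a detection limit, quantification, equivalence to columns or performance in other rivers.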